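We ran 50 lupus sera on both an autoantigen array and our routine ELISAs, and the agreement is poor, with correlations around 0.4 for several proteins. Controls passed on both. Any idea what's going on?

Most likely the two assays aren't presenting the same antigen, despite sharing a name. Routine ELISAs often use native proteins or complexes, while arrays tend to carry recombinant subunits or fragments, and many lupus antibodies need the folded or assembled form. Passing controls only shows that each assay ran properly. Compare the antigen lists first, especially Ro52 versus Ro60, SmB or SmD versus native Sm, and individual U1-RNP subunits versus the complex. If your array output averages several constructs per protein, or takes the brightest, go back to the spot data and compare each with the ELISA separately.

The next possibility is range. Lupus titres span orders of magnitude, so a single dilution can saturate either assay. Conversely, if only a handful of your 50 are positive for an antigen, you are mostly correlating noise among negatives, and 0.4 can coexist with good agreement on who is positive. Use positive and negative agreement, plus Spearman correlation among the positives.

Array processing can also do it. Quantile or global normalisation distorts broadly reactive sera, and some lupus samples give high background. Repeat the comparison using background-subtracted log intensities without normalisation.

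The quickest way to separate these is a log-scale scatterplot for each antigen, coloured by slide. ELISA positives sitting at array baseline suggest missing epitopes, a plateau suggests saturation, a cloud at the bottom means mostly negatives, and separation by slide points to a batch effect. If the same sera disagree across many antigens, check their background and sample identities.

Then take six to eight discordant sera, plus two concordant ones, and run four fourfold dilutions on both platforms from the same aliquots, with IgG-specific detection in both. If dilution restores agreement, it was range. If it doesn't, coat an ELISA plate with the array antigen to see whether the disagreement follows the protein, or use a line blot or immunoprecipitation as a tiebreaker. Until then, rely on the validated ELISAs for calling patients positive.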